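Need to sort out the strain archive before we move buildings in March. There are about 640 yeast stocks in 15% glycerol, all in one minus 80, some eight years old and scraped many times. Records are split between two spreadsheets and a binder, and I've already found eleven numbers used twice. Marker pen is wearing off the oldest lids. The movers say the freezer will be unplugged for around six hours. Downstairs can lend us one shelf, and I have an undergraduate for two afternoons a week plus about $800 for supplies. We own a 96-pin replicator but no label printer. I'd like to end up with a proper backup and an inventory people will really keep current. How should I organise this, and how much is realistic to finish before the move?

Make the backup first and get it downstairs before the move. A single inventory and two plate copies are realistic in about ten weeks of your student's afternoons, but leave wholesale retubing and genotyping until afterwards.

Spend the first three weeks merging the records into one shared sheet and checking it against the tubes, one box at a time on dry ice. Record number, genotype, background, source, position and verification status. Give one strain from each duplicated number a new ID, keeping the old one as an alias, and scan the binder. Relabel fading tubes as you go, using laser printer cryolabels rated for already frozen surfaces.

Use the next five weeks for the backup, starting with irreplaceable and heavily scraped stocks. Patch onto YPD without thawing, or selective medium for plasmid strains. Grow in 96-well plates for two days at 30°C (about 23°C for temperature sensitive strains), add glycerol to 15%, mix, foil seal and freeze in duplicate. Eight plates per set leaves room for a distinctive pattern of empty wells, which reveals orientation and contamination. Pin onto marker plates to catch mixups, and keep the last two weeks for stragglers. If a stock won't grow, try a larger scrape in liquid medium. Should time run short, skip anything you can reorder.

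Allow roughly $250 for plates and seals, $150 for labels, $200 for media and fresh vials for precious strains, and $200 for dry ice and contingencies. A full, unopened freezer should stay frozen for six hours, but it may fail to restart, and many movers require it empty. The originals fill only about eight boxes, so park them downstairs too if they fit, or move them on dry ice. Reload once the freezer has held temperature overnight, and keep one backup elsewhere permanently.

To keep the inventory current, name one curator and make a short online form the only way to get a strain number and freezer slot.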